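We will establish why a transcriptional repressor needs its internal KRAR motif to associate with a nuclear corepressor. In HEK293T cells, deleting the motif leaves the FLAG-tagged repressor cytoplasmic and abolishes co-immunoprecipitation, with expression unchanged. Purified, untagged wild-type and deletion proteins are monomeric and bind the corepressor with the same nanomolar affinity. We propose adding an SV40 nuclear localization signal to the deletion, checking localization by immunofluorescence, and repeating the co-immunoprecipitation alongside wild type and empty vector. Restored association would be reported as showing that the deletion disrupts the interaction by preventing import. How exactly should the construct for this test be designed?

Equal affinity of the purified proteins argues that the deletion neither removes the binding surface nor badly misfolds the repressor. Unchanged expression makes degradation unlikely, and a basic motif whose loss leaves the protein cytoplasmic plausibly belongs to an import signal. Tight partners can find each other after lysis, but the deletion's negative co-immunoprecipitation shows that this is not producing detectable association under the present conditions. The rescue is therefore a sound test.

The remaining question is how the added signal will behave beside its neighbours in the fusion. The SV40 sequence, PKKKRKV, depends on positive charges to bind importin alpha, whereas FLAG, DYKDDDDK, is strongly acidic. Joining them directly in one convenient tag could weaken import, because nearby acidic residues can pair with the lysines or disfavour binding to the acidic importin groove. Triple FLAG would add still more negative charge. Failure is far from certain, but it would leave the hypothesis untested and is cheap to design around. Inserting the signal at the deletion site is also unattractive, since it would rebuild a KRAR-like basic patch and blur the distinction between restoring import and restoring the motif.

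The construct should keep the existing vector, deletion and FLAG position, with the SV40 signal at the opposite terminus on a short, uncharged linker. For an amino-terminal tag, the order is FLAG, the repressor lacking KRAR, GGGGSGGGGS, PKKKRKV and a stop codon. If FLAG is carboxy-terminal, begin with MAPKKKRKV, followed by the linker, the deletion protein and FLAG. A matched version carrying the import-defective PKTKRKV sequence controls for the appended peptide. If only the functional signal restores both nuclear staining and association, the proposed conclusion is well supported.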